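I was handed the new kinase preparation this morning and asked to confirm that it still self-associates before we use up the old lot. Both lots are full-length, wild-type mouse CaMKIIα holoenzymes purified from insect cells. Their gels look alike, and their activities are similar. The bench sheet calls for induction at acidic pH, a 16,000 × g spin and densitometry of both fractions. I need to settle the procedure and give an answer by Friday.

My first question is whether the spin will collect the clusters I am trying to measure. I would doubt that with pure CaMKIIβ. Its clusters mostly escape 16,000 × g, probably through being smaller or more loosely packed, and I would need 30 min at 100,000 × g to see them. Both of these lots are wild-type α, however, and α clusters come down well at the lower force. I can follow the bench sheet.

1. I will start with the normal cleanup of each stock, at 100,000 × g for 45 min at 4 °C, and keep the supernatant. This removes aggregates left from purification or storage.
2. I will measure the cleared concentrations and bring each lot to 0.5 µM in low-salt buffer at pH 6.4, with 10 mM MgCl2, 1 mM ADP, 2 mM CaCl2 and 1 µM calmodulin. The incubation takes 5 min at room temperature.
3. Beside those tubes, I will set up controls at pH 7.4 with EGTA, leaving out ADP, calcium and calmodulin. I want replicate reactions for both conditions.
4. I will spin equal volumes together at 16,000 × g in the cold microcentrifuge for our usual time, then draw off the supernatants without disturbing the pellets.
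5. I will load matching proportions of pellet (P) and supernatant (S), measure the bands within the linear range and work out P/(P + S).
6. For each lot, I will record the induced fraction, the control fraction and the ratio between them.

The old lot serves as my positive control. If neither lot responds, I will check the buffer pH and reagents. If an untreated sample pellets heavily, I will look at that stock again. If both controls remain soluble and both lots show a similar clear increase, I can approve the new preparation on the strength of the ordinary spin.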